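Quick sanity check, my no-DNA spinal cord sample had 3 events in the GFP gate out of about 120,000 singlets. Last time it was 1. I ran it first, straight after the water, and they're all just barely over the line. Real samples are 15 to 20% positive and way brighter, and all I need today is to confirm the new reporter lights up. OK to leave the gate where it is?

Yes, leave the gate where it is. Three events in 120,000 is 0.0025%, thousands of times below your real samples, and the difference between one and three is ordinary counting noise. A few events just over the line are what you'd expect from the tail of the cells' autofluorescence.

Go ahead and run the new reporter with the same gate and detector settings. A clear population well above the line will tell you it lights up.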